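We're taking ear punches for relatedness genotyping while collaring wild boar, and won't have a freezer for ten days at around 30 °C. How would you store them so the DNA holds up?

I'd put each punch straight into 95 to 100% ethanol. Ten days at 30 °C is fine that way for microsatellites or SNP genotyping.

1. Fill 2 ml screw-cap tubes with O-rings with about 1.5 ml of undenatured ethanol, giving at least ten volumes per volume of tissue. Avoid methylated spirit and formalin.
2. Wipe mud off the ear, take a 3 to 5 mm punch and submerge it immediately. Halve thick pieces so the ethanol penetrates.
3. Between animals, clean the punch and forceps with 10% household bleach, rinse well and dry, since carryover confuses relatedness estimates.
4. Replace the ethanol after a day or two, because water from the tissue dilutes it.
5. Keep tubes upright in a shaded cool box, out of parked vehicles, then move them to a freezer at minus 20 °C.

Ethanol removes marker ink, so use solvent-resistant labels and put a pencilled slip inside.

If ethanol is hard to obtain or fly with, use DESS (20% DMSO and 0.25 M EDTA, saturated with salt, at about pH 8), which also works well at ambient temperature. Plenty of indicating silica gel in an airtight tube is a reasonable fallback for thin pieces. Where you can, split each sample between two tubes and carry them separately, as you're unlikely to catch that boar again.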